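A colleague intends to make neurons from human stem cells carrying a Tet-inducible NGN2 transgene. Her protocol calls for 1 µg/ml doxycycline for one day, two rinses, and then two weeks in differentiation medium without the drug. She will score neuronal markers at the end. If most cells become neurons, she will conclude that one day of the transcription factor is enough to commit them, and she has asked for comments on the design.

The conclusion requires transgene expression to last about a day, but the protocol establishes only when the medium is changed. It needs a dose titration and a direct check of shutoff.

Standard inducer doses can be enormously generous. In one trypanosome VSG RNAi line, 300 pg/ml doxycycline arrests growth maximally, and cultures regrow when washed after 12 hours. That recovery probably owes something to how little drug is left behind. Whatever the explanation, she has to show that her own transgene turns off before she can call the treatment a one-day pulse.

I suggest the following pilot.

1. Test 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml doxycycline, and continue in roughly threefold steps to her usual 1 µg/ml. Human Tet-On cells may well need much more than trypanosomes do, so the upper range matters.
2. After one day, measure NGN2 protein and the fraction of cells expressing it. Identify the lowest dose that matches her usual induction.
3. At each dose, rinse half the wells into drug-free medium and keep the others induced. Confirm that the candidate dose sustains full induction in the latter.
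4. Sample both sets daily for at least three days. Use primers specific to the transgene, so that endogenous NGN2 does not confuse the result, and follow the protein as well.
5. Count surviving cells alongside rinsed, uninduced controls, so that neurons arising from a small surviving fraction are not mistaken for conversion of the whole culture.

The lower dose might turn out to shut off no faster than her usual one, and the time course will show this. She should run the two-week differentiation at the lowest fully inducing dose, and claim that one day is sufficient only if transgene expression falls promptly to baseline after the rinse.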